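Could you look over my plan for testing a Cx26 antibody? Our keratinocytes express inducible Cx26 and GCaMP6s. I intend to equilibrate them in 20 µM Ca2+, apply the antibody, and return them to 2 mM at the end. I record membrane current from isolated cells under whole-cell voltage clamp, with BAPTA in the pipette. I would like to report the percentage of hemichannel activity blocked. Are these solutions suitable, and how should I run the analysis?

Your solutions are suitable. I would question 20 µM if you were integrating GCaMP6s fluorescence after restoring Ca2+, because that area depends largely on a delayed cellular wave that can disappear after such a low preincubation. You are recording current, however, which reports the channels directly and needs no Ca2+ wave. Go ahead with the standard recording.

1. Induce the cells about 24 hours beforehand to limit damage from leaky channels. Continue choosing isolated cells, so that gap junctions do not contribute current.
2. Establish a tight seal and whole-cell access, and note capacitance and series resistance. Sealing is often easier in normal Ca2+, before you perfuse the 20 µM solution.
3. In low Ca2+, repeat a fixed depolarizing step until the response is stable. Average the current over a set window and call it I_before.
4. Apply antibody in the same solution, continue the pulses until the effect levels off, and measure I_after in the same window.
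5. Return to 2 mM Ca2+ and check that the holding current is small and stable. Then add 100 µM flufenamic acid to estimate the background, I_background, since depolarization can open some hemichannels even in normal Ca2+.
6. Compute percentage block as 100 × (I_before − I_after) / (I_before − I_background).
7. Run the same timing with an irrelevant antibody to measure rundown. Record uninduced cells as well, because flufenamic acid is not selective and you need to attribute the current to Cx26.
8. Discard recordings in which the seal deteriorates or series resistance drifts substantially. Repeat across independent inductions and show the value for each cell.

If the current depends on induction and falls more with your antibody than with the control antibody, report that as hemichannel block, allowing for any rundown. Provided the recordings remain stable, you have no reason to raise the starting Ca2+.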